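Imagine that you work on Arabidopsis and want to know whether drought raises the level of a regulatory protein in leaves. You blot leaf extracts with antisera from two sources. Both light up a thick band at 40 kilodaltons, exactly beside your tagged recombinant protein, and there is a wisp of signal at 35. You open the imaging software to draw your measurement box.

Before you draw it, ask what those rabbits were injected with. If the fragments overlapped, both sera may recognize the same abundant, irrelevant leaf protein. And tags can slow proteins more than their weight explains, so your standard may point too high. That wisp could be your regulator. Give each band its own hearing. Load wild type and a verified null mutant equally, probe with both sera plus one against a different region, and include untagged protein. Box the band that all three detect, that the mutant lacks and that fits the untagged reference.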